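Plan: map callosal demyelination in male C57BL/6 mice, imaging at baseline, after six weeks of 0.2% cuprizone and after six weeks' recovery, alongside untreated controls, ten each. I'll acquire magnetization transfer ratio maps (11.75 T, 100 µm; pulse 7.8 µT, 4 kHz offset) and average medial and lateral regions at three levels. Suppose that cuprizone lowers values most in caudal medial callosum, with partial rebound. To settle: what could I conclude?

Your interpretation depends first on how closely magnetization transfer ratio follows myelin here. Cuprizone also causes microglial accumulation, astrogliosis and changes in tissue water, and the ratio is somewhat sensitive to T1 and direct water saturation. For these to overturn your reading, they would have to produce most of the regional fall with myelin largely intact. That is unlikely after six weeks of 0.2% cuprizone in C57BL/6 mice, when substantial callosal demyelination is expected, particularly caudally and medially. They can alter the size of the fall, and resolving inflammation may contribute to the rebound, but they are unlikely to create the pattern.

Partial volume also deserves thought, because the callosum is only a few 100 µm voxels thick. Thinning or ventricular enlargement could bring grey matter or cerebrospinal fluid into your regions and lower the average. To explain the result, that contamination would have to be greatest in the caudal medial region and then partly reverse. The callosum is relatively thick there, so regions kept within its core, with reasonably thin slices, should limit this to a minor contribution. Your baseline scans account for pre-existing regional differences, while the untreated mice account for maturation and scanner drift.

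If the changes hold relative to those controls, you could conclude that cuprizone produces regionally uneven callosal damage, consistent with demyelination that is greatest in the caudal medial part of the regions sampled, followed by partial recovery consistent with remyelination. Values remaining below those of age-matched controls would mean that the tissue has not normalised after six weeks, as would be expected with thinner new sheaths or residual gliosis. You could not translate the percentage change directly into a percentage of myelin lost or restored without histological calibration, but the plan supports the regional map and time course you want.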